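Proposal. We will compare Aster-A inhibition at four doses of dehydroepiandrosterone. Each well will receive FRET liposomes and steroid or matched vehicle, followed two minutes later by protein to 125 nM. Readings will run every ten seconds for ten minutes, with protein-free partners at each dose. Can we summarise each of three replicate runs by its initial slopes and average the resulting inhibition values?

Review. Bleaching from repeated reads might worry some, but the protein-free partners allow that drift to be subtracted.

I looked harder at the use of early slopes with a membrane-soluble inhibitor, since these mislead if the compound is still changing location. Aster that has been saturated with steroid in buffer pauses for a dose-dependent time and then transfers quickly, probably as steroid passes into the lipid. Its opening slope inflates the inhibition.

That requires protein and steroid to meet ahead of the membranes. Here the steroid has two minutes with the liposomes before protein arrives, and under those conditions transfer begins almost at once.

Proceed as written. Subtract the matching protein-free slopes, calculate 1 − v(compound)/v(vehicle) within each run, and average across runs. Inhibition will fall short of complete, as it does in either order.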